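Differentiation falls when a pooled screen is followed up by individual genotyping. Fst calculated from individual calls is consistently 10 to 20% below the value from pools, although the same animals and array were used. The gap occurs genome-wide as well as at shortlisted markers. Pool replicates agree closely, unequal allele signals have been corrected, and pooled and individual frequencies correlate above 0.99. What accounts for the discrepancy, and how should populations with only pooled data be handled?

The likeliest cause is pool measurement error, which can inflate Fst this much despite signal correction. A correlation above 0.99 can hide frequency errors of several percentage points, which add apparent differentiation. Rare shared alleles may also read as absent in every replicate. Check these in order:

- Rule out uncorrected sampling variance by running frequencies from the individual calls through your pooled calculation, using identical SNPs. If Fst rises to match, use one estimator with sample size correction throughout, such as Hudson's.
- Where pools read 0 or 1, look for missed alleles in the individual calls.
- If replicates came from one mixture, rebuild some. Unequal DNA contributions replicate perfectly but add variance, which also needs subtracting.
- Regress pooled population differences on individual ones. A slope of 1.05 to 1.12 would explain the gap and calls for recalibration.

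For populations with only pools, apply the relevant correction, test it against individual calls from populations left out of the calibration, and report intervals. Avoid a flat percentage discount unless the gap scales with Fst, since added variance matters most when differentiation is low.

For conservative assignment simulations only, replace 0 and 1 with about 0.025 and 0.975, then shift pooled frequencies toward the other population until panel Fst falls by at least your measured gap.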